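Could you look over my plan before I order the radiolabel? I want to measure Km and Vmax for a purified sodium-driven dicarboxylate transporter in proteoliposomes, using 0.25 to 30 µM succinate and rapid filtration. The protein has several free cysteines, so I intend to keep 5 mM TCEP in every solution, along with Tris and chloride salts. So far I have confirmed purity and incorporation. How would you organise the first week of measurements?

Change the reductant first, because with this recipe you may see almost nothing above background. TCEP presents three carboxylates on flexible arms to a protein that recognises a pair of them. Being larger than succinate does not necessarily keep it out.

Even a tidy curve could mislead you. A competitor at concentration I, with inhibition constant Ki, leaves the fraction (Km + S)/(Km(1 + I/Ki) + S) of the rate at substrate concentration S. If Ki were 0.25 mM, you would lose about nine tenths of the rate at S = Km, and the apparent Km would be roughly twenty times too high.

**On Monday, revise the solutions.** List everything bearing at least two acidic groups, including whatever accompanies the protein stock. Protect the cysteines with 5 mM β-mercaptoethanol, or cut TCEP to 0.5 mM or below.

**On Tuesday, validate that choice.** Find the linear time window at 1 µM succinate. Then titrate each listed compound from zero, with protein-free liposomes alongside and identical final pH, sodium and potassium. Accept only concentrations that leave the initial rate intact. My suggested ceiling comes from a single transporter and may not suit yours.

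**On Wednesday, examine any inhibition.** Test β-mercaptoethanol at the same concentration, plus an active cysteine-free construct if you have one, to separate binding from redox chemistry. Exclude acidification and look for rescue by excess succinate before describing it as competition.

**On Thursday, check binding if needed.** Run thermal shifts in 50 mM sodium with no ligand, succinate, or 10 mM neutralised TCEP. With CPM dye, use protein-free blanks and about 8 µg protein per 50 µl to overcome TCEP's background. A shift that shrinks greatly in a folded binding-site mutant implicates that site, without measuring affinity.

**On Friday, collect the kinetics.** Run your succinate series in the validated buffer, subtract blanks and fit v = Vmax × S/(Km + S).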